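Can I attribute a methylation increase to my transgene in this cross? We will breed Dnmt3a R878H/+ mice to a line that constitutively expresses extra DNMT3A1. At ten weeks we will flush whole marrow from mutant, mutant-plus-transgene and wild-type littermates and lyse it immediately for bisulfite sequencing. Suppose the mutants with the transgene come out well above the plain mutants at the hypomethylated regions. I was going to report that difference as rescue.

Compare the transgenic mutants directly with their plain mutant littermates, just as you propose. That difference is the effect of carrying the transgene.

A comparison with fresh mutant marrow misleads when the treated cells have been lineage-depleted, transduced and grown in cytokines. After two weeks of that handling, R878H/+ cells given only empty vector have more methylation at their hypomethylated regions than fresh marrow does, so a construct has to be judged against equally cultured empty-vector cells. Your samples all go from bone to lysis buffer as whole marrow. There is no time in a dish during which methylation could be added, and no depletion or outgrowth that could favor more methylated cells.

Define the hypomethylated regions from mutant versus wild-type marrow, and calculate mean methylation over that same set for every animal. Treat each mouse as one replicate. Subtract the plain mutant mean from the transgenic mutant mean, and divide by the gap between wild type and plain mutant if you want the fraction restored. Report that increase as rescue, with its confidence interval.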